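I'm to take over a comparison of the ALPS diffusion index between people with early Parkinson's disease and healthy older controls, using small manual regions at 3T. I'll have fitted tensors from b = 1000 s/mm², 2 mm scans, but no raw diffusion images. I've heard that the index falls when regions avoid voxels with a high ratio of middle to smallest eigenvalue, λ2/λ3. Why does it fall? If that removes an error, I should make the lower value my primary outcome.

The fall itself is established in these groups: about 0.1, with mean fractional anisotropy (FA) hardly moving. Its cause is not settled. A minority of left–right fibres could raise Dxx while leaving a voxel's colour unchanged. But the index is (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc), which λ2/λ3 nearly duplicates in these tracts. Avoiding high ratios will tend to lower it whatever produces them, even real perivascular diffusion. So the fall alone can't tell me that I've removed an error.

I would prefer the lower value if a multi-fibre model showed left–right fibres concentrated in the excluded voxels. I can't fit one from tensors alone, and that decides it.

With diagnoses hidden, I'll put 2 × 2 voxel regions in each side's projection and association fibres at the lateral ventricle body. I'll do it on ordinary colour FA, then on a copy with ratios above 1.8 blacked out, and tally by group the black voxels in my ordinary regions. Ordinary placement stays primary. Unless those tallies are near zero, I'll report the masked index beside it as a sensitivity analysis.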